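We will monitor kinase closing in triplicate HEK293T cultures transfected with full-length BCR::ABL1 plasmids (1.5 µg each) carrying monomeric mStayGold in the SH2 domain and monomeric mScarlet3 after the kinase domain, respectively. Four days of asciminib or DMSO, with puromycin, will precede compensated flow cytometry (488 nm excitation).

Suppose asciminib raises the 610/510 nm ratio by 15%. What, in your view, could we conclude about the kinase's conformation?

Let's draw what the cells make. As described, one plasmid encodes BCR::ABL1 with mStayGold in SH2, and the other encodes BCR::ABL1 with mScarlet3 after the kinase domain. No molecule carries both, so any energy transfer must occur between molecules. That is quite plausible, since BCR's coiled coil forms oligomers. Closing might alter that transfer, but so might oligomer packing, clustering or concentration, and we have no intramolecular signal at all.

Next we ask whether the DMSO comparison cancels everything else. With separate plasmids, the donor-to-acceptor ratio isn't fixed by adding equal DNA masses. Over four days with selection, asciminib could change the abundance of either protein or which expressing cells persist. Our 610 nm channel includes donor spillover and directly excited mScarlet3. Compensation handles the spillover, but correcting direct excitation needs a separate acceptor measurement, and even then more acceptor per donor can give more real FRET. Modest shifts could plausibly account for 15%.

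We could therefore conclude that asciminib raises the red-to-green ratio, possibly through intermolecular FRET, but not that the kinase closes, even if it does. To test closing, we should put both fluorophores in one polypeptide, measure acceptor abundance with 561 nm excitation, and compare expression-matched cells after minutes to hours of drug. A myristoyl-pocket mutant that cannot bind asciminib would test specificity, and our present two-plasmid mixture becomes the control for transfer between molecules.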